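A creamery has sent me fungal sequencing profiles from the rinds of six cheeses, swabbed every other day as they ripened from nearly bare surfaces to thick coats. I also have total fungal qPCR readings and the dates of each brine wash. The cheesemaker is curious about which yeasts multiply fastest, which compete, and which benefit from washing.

Going from bare to coated means a huge load change, so "which multiply fastest" is my shakiest question. Growth rates from log-ratio Lotka-Volterra fitting may show no agreement with absolute ones. Competition terms should hold moderately well and wash effects best, although load multiplies interactions alone. I'll compute var(total/mean total) and withhold relative growth rates if it is around 1 or higher. That guidance comes from sparse mouse data, so I'll run both ridge fits, express them against one reference yeast, and correlate growth, interaction and wash coefficients separately.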